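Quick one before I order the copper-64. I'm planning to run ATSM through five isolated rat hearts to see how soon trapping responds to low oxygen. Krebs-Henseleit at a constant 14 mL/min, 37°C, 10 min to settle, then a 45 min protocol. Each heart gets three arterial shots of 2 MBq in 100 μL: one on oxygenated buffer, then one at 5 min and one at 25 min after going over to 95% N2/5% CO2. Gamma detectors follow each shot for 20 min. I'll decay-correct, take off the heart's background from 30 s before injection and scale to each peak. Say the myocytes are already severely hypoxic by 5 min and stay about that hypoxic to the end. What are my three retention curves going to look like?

The main thing that could distort the comparison is copper left from earlier shots. Your subtraction removes a constant background, so only its continued washout matters. After 20 minutes the fast phase is long over and the remainder is mostly trapped. If, roughly, half of shot two remains and a tenth of that leaves during shot three, you would underestimate retention by five percentage points. That could blur a small difference between the hypoxic shots, but hardly their difference from the first.

The heart will also deteriorate, but ageing alone should do little over about an hour, and constant flow keeps delivery and washout comparable. Hypoxic contracture or cell leakage could alter the last curve somewhat, but is unlikely to abolish trapping.

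Expect three sharp peaks, each followed by rapid washout over a few minutes and then a nearly flat tail. The oxygenated curve should settle low, at roughly 5–15% of peak. Both hypoxic curves should settle several times higher, at roughly 35–60%, and lie close together. Trapping follows the cells' reducing state as each bolus passes, so you would see a response already established by the 5-minute shot. Just allow 45 minutes after the gas switch to finish the third curve.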